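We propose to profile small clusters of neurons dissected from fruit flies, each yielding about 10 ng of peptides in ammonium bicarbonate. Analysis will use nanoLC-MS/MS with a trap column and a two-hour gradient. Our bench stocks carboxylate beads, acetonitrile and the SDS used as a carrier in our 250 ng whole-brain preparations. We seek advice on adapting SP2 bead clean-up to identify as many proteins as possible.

Review. Whatever you add to protect so little material must afterwards be removed or tolerated by the instrument. Traces that accompany an analyte can silence it, even after a respectable purification. Marine chemists meet this when concentrated diatom medium gives no enzymatic signal for a polysaccharide that is there, possibly because other polymers were concentrated too.

Borrowing your whole-brain carrier would invite such trouble. With plant digests, 5% SDS is manageable at 250 ng, whereas 1% at 10 ng sacrifices around three quarters of identifications, probably through residual detergent. I suspect that fly peptides will behave similarly, making these neurons seem to lack proteins that they express.

I recommend piloting polyethylene glycol (PEG) in its place. Despite its reputation as a contaminant, it can more than compensate for SP2 losses when a trap is fitted, although the evidence is limited to plant material. Combine equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Before adding beads, bring 10 ng portions of fly digest to 0, 0.01 or 0.1%, and compare triplicates with unprocessed digest. Success should appear as narrow peaks, more identifications and stronger late-eluting peptides. Specify the lowest concentration that delivers the whole improvement.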